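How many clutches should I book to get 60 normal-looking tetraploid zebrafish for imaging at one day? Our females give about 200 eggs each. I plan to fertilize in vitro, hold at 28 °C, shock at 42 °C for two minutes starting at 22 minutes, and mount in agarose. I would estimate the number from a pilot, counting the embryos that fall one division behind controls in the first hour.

Best answer: Your pilot counts an early sign that the treatment worked, while your booking depends on how many embryos recover from it. Those are separate outcomes, and when the treatment hits a rapidly changing cell, a small shift in timing can alter recovery without the early sign warning you.

A lagging embryo has probably doubled its genome, but even among those that resume tidy cleavage, roughly 70% can be abnormal or dead by the next day. Sixty stalls might leave you fewer than twenty to image, so you would book far too few clutches.

Settle the start time before the arithmetic. Health follows the stage heated, and at 22 minutes mitosis is beginning and tolerance is poor. It is best at about 18 minutes, in a gap of roughly two minutes between pronuclear fusion and prophase. Nobody knows why.

Make 18 your default, and pilot it alongside 16, 20, 22 and 24 in siblings from several clutches, since local timing can shift. Sort at 35–45 and 50–60 minutes, keeping both one-cell and two-cell stalls. For each time, multiply the fraction stalling cleanly by the fraction of those normal at one day. Divide 60 by the best product to get the embryos you must treat, then allow for unfertilized eggs and variation between clutches.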